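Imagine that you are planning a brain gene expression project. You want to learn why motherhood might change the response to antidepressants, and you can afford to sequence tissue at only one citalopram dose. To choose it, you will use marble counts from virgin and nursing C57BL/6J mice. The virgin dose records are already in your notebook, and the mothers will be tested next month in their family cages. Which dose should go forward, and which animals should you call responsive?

Your whole sequencing budget rests on those counts, so think about what an untreated mother will do. With her pups beside her, she buries about one marble out of 20. Give her an effective drug and she still buries about one. You would label her unresponsive and spend months seeking genes to explain it. A new cage will not rescue you. You have to take the litter out.

Start by matching the mothers, say at postpartum day 10 with six pups each. Keep the pups warm in another room, where she cannot hear them calling. Let her settle alone on 5 cm of sawdust for 30 minutes, offer 20 marbles, and count those at least two-thirds hidden 20 minutes later. Every mother gets the same time apart.

Next, run untreated mothers both ways. The evidence here comes from one strain and one laboratory, so you want to see the gap yourselves. That gap is approximately how far a drug can bring the count down. For 80% power, take 16 times the square of the SD divided by the square of the expected difference, per group.

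Now choose the dose, and do it in mothers. Citalopram at 5 mg/kg/day intraperitoneally for five days, ending half an hour before testing, can return separated dams nearly to the floor while virgins carry on as before. Your notebook might have told you to discard the very dose you need.

Then give drug and vehicle to both reproductive states and test the interaction, allowing extra animals for that test. Mothers whose litters were removed at birth can control for pregnancy, although they cannot distinguish lactation from pup contact.

Before collecting tissue, confirm that vehicle mothers bury substantially, and check activity and rotarod performance within each state. What your genes may then help explain is drug-sensitive burying during pup separation.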